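A second test adds little when whatever fooled the first can fool it too.

A repeat protein in mouse tissue can escape stains for both its attached tag and its repeat. Each needs enough exposed target, and the protein possibly folds in a way that hides it. Assaying denatured extracts reveals that it is there.

Likewise, blots and sequencing can both approve an engineered mouse gene that retains an unwanted normal copy. Both read only local structure, and the partner chromosome supplies normal sequence anyway. Counting copies reveals the extra one. Each escape requires a different kind of evidence.

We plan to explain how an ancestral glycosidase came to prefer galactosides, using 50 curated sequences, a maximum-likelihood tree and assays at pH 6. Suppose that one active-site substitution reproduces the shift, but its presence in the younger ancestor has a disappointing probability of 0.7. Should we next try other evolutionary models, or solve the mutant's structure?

Neither option adds observations about the uncertain step, so either could raise confidence while preserving an error.

| Case | Checks | Shared limit | Way out |
|---|---|---|---|
| Staining | Two antibodies | Need for exposed target | Denatured extract |
| Mouse gene | Blot and sequence | Masking chromosome | Copy count |
| Glycosidase | Several models | Same 50 sequences | More descendants |

Few descendants can make repeated late gains resemble one early event under any of the models. A structure would explain how the residue works without saying when it appeared.

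Here the way out is broader input to the same method. Add all usable homologs, sampling deeply within lineages and including their earliest offshoots. Infer the tree and both ancestors afresh, and count origins at the site. If the substitution moves to later branches, test the new list of differences, starting with those within about 10 Å of the ligand and retained in most descendants. Your first mutant remains sufficient for the shift, but only supported timing can make it the likely historical cause.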